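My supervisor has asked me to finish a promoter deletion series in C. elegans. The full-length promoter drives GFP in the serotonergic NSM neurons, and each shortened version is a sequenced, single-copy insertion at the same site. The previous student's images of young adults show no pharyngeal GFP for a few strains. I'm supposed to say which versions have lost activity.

What would convince me that a version is off? I'd need to see NSM sitting there without GFP. At present GFP is my only way of finding it, so a strain with missing or respecified neurons would look identical. Correct insertions at one site and glowing sister strains don't settle that.

I'll co-stain for serotonin and GFP in roughly ten young adults per strain, with the full-length strain as my reference. Other neurons contain serotonin, so I'll identify NSM by its position in the anterior pharyngeal bulb and image right through it.

GFP in marked NSM counts as active. Normal serotonin without GFP means no detectable activity at this age. If neither appears, I must write "inconclusive."

In that event, serotonin in other neurons would argue that the stain worked, and none anywhere would mean repeating it. I'd then try a second NSM marker and an independent insertion, since the cells might be alive but no longer making serotonin. My table will show all three outcomes with worm counts, and inconclusive strains won't define any required promoter region.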